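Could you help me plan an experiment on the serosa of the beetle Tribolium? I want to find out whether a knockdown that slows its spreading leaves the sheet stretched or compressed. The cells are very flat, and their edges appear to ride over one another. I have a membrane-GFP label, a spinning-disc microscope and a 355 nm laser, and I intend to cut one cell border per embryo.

The standard procedure is to aim by the membrane signal and read outward recoil as tension, but that signal does not directly reveal damage to a nucleus under the border. In fly amnioserosa, such damage correlates with outward movement although most cuts move inward. Whether beetle serosa does the same needs testing, so build that into your plan.

1. Add a red histone marker, and use pilot cuts to see how far damage extends.
2. Collect a stack through the nuclei just before every cut. Pick a border that clears all of them, including the neighbours', by at least that distance.
3. In additional embryos, aim over nuclei on purpose.
4. Take another stack afterwards, and have a colleague who has not seen the recoil identify hits.
5. Measure the first five seconds of movement by particle image velocimetry, alongside uncut and known tensed controls.

Compare knockdown and control using only cuts that spared nuclei, and report the others separately. If the knockdown changes cell thickness, it could change how often you hit nuclei and so imitate a change in stress.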